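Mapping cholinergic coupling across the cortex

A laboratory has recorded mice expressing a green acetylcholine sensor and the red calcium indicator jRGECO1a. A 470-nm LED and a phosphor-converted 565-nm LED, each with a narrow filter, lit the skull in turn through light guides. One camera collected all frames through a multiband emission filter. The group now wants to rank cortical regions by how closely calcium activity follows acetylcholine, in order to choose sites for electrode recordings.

Such movies arise by sorting frames according to which LED was on. The camera accepts both colors throughout, so a "red" frame contains whatever that LED excited. A phosphor-converted 565-nm LED has a secondary peak near 425 nm, which can pass a narrow excitation filter and excite the green sensor. Correlating the channels then partly compares that sensor with itself, and regions may rank highly just because green expression is strong there. Establish clean channels before ranking anything.

1. Compare each LED's entire spectrum with its filter's blocking range. Direct light guides provide no dichroic to reject stray violet.

2. Most importantly, add a 450-nm longpass to the 565-nm excitation path. Image a green-only specimen with and without it. Dimming beyond ordinary transmission loss reveals a leak, and affected recordings must be repeated. The leak has no established size, so this measurement is necessary.

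3. With the longpass fitted, image purified green protein, red protein and buffer at several powers and exposures. Define E = power × exposure and R = E(off-peak)/E(on-peak). For each protein and R, the slope of blank-subtracted off-peak against on-peak fluorescence is the crosstalk ratio C. Use the value at your settings.

4. Compare the two directions. Green into red should now be negligible. Several percent of red fluorescence may remain in 470-nm frames because blue light excites jRGECO1a directly.

5. Before computing ΔF/F, apply F470(corrected) = F470 − C(red) × F565. This adds noise and ignores hemoglobin absorption, so omit it if the green signal dwarfs the contamination.

6. Vary C and inspect the cross-correlation. A negative dip at zero lag suggests excessive subtraction. Do not aim for zero correlation, since acetylcholine and calcium do covary.

Now rank the regions, confirming doubtful ones with a ligand-insensitive green sensor.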